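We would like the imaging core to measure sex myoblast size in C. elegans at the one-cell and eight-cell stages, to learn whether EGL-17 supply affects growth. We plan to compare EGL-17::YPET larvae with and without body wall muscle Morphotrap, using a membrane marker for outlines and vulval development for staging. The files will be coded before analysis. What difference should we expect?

Bias in drawing outlines is already covered by your coding of the files.

What the request lacks is any readout of the thing being manipulated. A capture reagent can miss a correctly tagged protein, and downstream measurements then merely compare two untreated groups. Expect little or no difference here, which could be misreported as growth being independent of EGL-17.

Although muscle Morphotrap works for Wnt, it collects no visible EGL-17::YPET, and the cause hasn't been identified. Please use animals expressing one copy of the receptor isoform EGL-15(5A) in body wall muscle instead. This makes a real but partial sink, displacing about half the myoblasts. We will first check that your tagged ligand gathers on muscle near the source only in sink animals. We will then measure it in correctly positioned myoblasts of both genotypes, because distance from the source affects uptake. It should be lower at both stages, and only with that confirmed will we compare sizes.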